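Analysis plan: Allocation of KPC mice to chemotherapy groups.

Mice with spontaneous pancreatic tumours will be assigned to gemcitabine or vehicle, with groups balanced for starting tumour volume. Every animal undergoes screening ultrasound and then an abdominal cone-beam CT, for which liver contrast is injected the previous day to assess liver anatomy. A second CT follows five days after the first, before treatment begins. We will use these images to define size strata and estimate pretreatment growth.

The conventional segmentation would assign enhanced tissue to liver or spleen and measure the unenhanced mass as tumour, which would underestimate tumour size here. Our liver agent, Fenestra LC, enters KPC tumours gradually despite their fibrosis and weak perfusion. At 24 hours, tumour regions span kidney-like to liver-like intensity. Excluding the bright regions could put mice in the wrong strata, and changing enhancement could be mistaken for growth.

We will therefore proceed as follows.

1. Fenestra LC will be administered intravenously, starting at the supplier's recommended dose, about 24 hours before the first CT.
2. Both sessions will use 60 kV, 0.8 mA and 1440 projections. We will record an imaging dose of approximately 6 cGy per session.
3. Readers will treat liver and spleen as positive references and kidney as the reference for low uptake.
4. Readers will delineate the entire heterogeneous mass, separating it from liver and spleen by morphology and location. Both enhanced and faint regions will count towards volume. No intensity cutoff will define the tumour.
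5. Residual enhancement will be assessed before any further injection. The second CT falls six days after dosing, when contrast can persist and is strongest peripherally. The bright border and its interior will both be included.
6. Each contour's location will be checked against ultrasound, and disagreements will be resolved before allocation.
7. Volume will equal the contoured voxel count multiplied by voxel volume. Daily growth rate will be ln(second volume / first volume) divided by five. Mice will be ranked by second volume and randomised within consecutive pairs.

Because evidence for this enhancement is thin and its volumetric accuracy is unestablished, we will first check a few tumour-bearing mice by dissection and scan their isolated tumours beside liver, spleen and kidney. Results will be reported as pancreatic mass volumes, since adjacent diseased pancreas may be included. Uptake in metastases would require separate validation.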